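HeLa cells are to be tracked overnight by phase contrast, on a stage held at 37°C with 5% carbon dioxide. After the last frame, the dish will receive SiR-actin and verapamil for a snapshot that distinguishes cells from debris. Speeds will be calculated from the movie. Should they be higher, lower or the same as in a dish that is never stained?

Cooling might be expected to slow the cells, but the heated stage takes care of that.

A subtler concern is that living cells receive a probe that binds their machinery of movement. Such probes can change the behaviour being recorded. In HeLa cells, SiR-actin can produce blebs and aggregates even at 100 nM for six hours, and blebs within an hour with verapamil. This is why filming stained cells calls for the weaker-binding SiR-XActin.

To bias a measurement, however, a probe must be present before or during it. Here every position is recorded before the stain arrives, and a cell that blebs in the snapshot is still recognisably a cell. Expect the same speeds as in a dish that is never stained. Record the movie, add SiR-actin and verapamil as planned, discard the tracks belonging to debris, and analyse the rest.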